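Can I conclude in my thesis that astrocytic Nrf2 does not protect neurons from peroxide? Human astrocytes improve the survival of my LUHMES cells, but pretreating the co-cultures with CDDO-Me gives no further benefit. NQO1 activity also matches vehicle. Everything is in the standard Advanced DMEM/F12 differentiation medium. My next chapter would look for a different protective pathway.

Not yet, because your controls may already have maximal Nrf2 activity. That base can raise it in astrocytes without neurons, cAMP or GDNF, so expect essentially nothing from Keap1-directed activators. It might even contribute to the protection, although that is untested.

Measure NQO1 with and without CDDO-Me in astrocytes alone, comparing your medium against maintenance medium and Neurobasal/B-27. If yours starts high and stays flat, replace the base before stripping supplements or adding wells. Neurobasal/B-27 has only monoculture support, so confirm differentiation and co-culture induction, then repeat the peroxide challenge.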